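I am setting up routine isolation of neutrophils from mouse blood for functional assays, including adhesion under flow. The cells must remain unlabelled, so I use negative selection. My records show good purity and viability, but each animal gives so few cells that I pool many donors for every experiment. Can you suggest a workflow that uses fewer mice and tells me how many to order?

The most useful change is likely to be depleting platelets before you bleed. Mouse neutrophils often have platelets attached, and selection probably discards these complexes. Gentle spins remove just the free platelets, while mobilizers such as AMD3100 alter the population without preventing the loss. Depletion may give two to three times the yield, with no reported downstream effects. The evidence is sparse, so pilot it with your kit and anticoagulant.

1. Stain blood for CD41 and Ly6G. Skip depletion if complexes are rare, if you want to study them, or if you need platelets from the same animals.

2. Obtain ethics approval, then inject about 2 µg/g of depleting anti-GPIbα intravenously, several hours to a day before bleeding. Give controls an isotype antibody. Watch mice expressing human FcγRIIA closely, because some antiplatelet antibodies cause shock or thrombosis in them.

3. Use CD41 to confirm that platelet counts have dropped by over 90%. Handle the mice gently to avoid bleeding.

4. Collect terminal blood into anticoagulant, note its volume, and count neutrophils in an aliquot before selection.

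5. Divide purified neutrophils by blood volume for yield, and by starting neutrophils for recovery. Recovery tells you whether you lost fewer cells or merely began with more.

6. Measure CD41-positive neutrophils before and after selection. Compare purity, viability, CD62L, CD11b and adhesion between groups, and adopt depletion if recovery improves without activation.

7. Calculate your order as cells required ÷ (measured yield × blood volume per mouse), rounding up.

Healthy neutrophils can adhere poorly to IgG immune complexes under flow when platelets are absent. If that happens, try lower shear and a channel pre-perfused with platelets from undepleted mice. Those platelets must express human FcγRIIA, since ordinary mouse platelets lack Fcγ receptors. Other coatings may not share this dependence.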